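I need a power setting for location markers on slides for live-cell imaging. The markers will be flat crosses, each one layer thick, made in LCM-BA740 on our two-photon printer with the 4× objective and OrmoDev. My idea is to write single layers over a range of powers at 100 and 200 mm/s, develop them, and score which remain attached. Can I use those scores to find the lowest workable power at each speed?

Yes, you can. Single layers mislead in this system when their height is used to space the layers of a tall part, which then develops short, distorted or not at all. Your crosses have only one layer, and you are asking what exposure survives development, so single layers are exactly the right test. Write them at the glass surface and develop them as you will the markers. Expect 200 mm/s to need more power than 100 mm/s. Then print the crosses at the lowest power that reliably leaves a complete layer at your chosen speed.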